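A process can fail unnoticed if something else delivers the result being measured.

Mammalian cells lacking the sorting factor AP-1 can still empty fluorescent cargo from the Golgi at close to normal speed. The cargo escapes in apparently unsorted tubules, so timing its departure hides the defect.

Bacteria lacking their receptor for the iron carrier transferrin can still grow on it in plate tests with little iron chelator. Another transporter probably collects leaked iron, making the receptor seem dispensable.

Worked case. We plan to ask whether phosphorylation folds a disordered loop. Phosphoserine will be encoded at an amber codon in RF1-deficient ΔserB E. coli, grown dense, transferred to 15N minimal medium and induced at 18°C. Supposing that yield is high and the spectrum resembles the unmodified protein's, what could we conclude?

We could conclude little, because full-length protein, like Golgi exit or growth, has two possible sources. Without release factor 1, near-cognate tRNAs act as the tubules do, completing the job indiscriminately by inserting ordinary amino acids. Up to 90% of the sample may lack phosphate, so a real structural effect could be dismissed.

High-density labelling is unsuitable for this host. Instead, inoculate complete labelled medium directly at 1:100, induce at OD600 0.6–0.8 and express at 37°C, lowering towards 25°C only for solubility. At 37°C expect about 80–90% phosphorylation, although that estimate comes from one site. Confirm the fraction by Phos-tag gel and mass spectrometry before interpreting the spectrum.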